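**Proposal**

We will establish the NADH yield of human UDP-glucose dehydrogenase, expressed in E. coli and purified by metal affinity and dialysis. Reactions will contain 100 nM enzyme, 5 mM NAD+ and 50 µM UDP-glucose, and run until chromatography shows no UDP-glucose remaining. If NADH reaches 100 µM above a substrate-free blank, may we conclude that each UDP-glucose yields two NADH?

**Review**

The obvious worry is that NAD+ will run out, but it is in fiftyfold excess over the expected demand.

I also considered that protein taken from cells can bring its regulators along, leaving a nominally uninhibited reaction partly inhibited. That does happen with this enzyme. It carries bacterial UDP-4-keto-xylose through dialysis, giving a lag and raised apparent Km values, which is why kinetic studies require a borate wash on the column.

To distort a conclusion, though, the inhibitor needs a measurement that depends on rate or binding. Yours is a final yield, with completion confirmed independently. A slow start only postpones that endpoint, and at most about 0.1 µM of carried-over nucleotide is negligible beside your substrate.

Keep the purification as written. Subtract the blank, divide NADH formed by UDP-glucose consumed, and take a ratio of two as supporting your conclusion.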